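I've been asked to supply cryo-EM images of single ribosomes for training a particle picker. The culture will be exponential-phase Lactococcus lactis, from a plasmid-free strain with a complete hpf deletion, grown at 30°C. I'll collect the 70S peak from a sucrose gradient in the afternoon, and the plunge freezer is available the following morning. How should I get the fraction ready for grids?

Whatever I choose, the particles will spend a night together after being sorted. That gives any remaining binding activity time to build something new, and I don't want dimers in images labelled as monomers.

With wild-type L. lactis, this would be a real concern. Its dialysed 70S fraction can show many 100S dimers even from growing cells, probably because long-form hibernation promoting factor rides through the gradient on one ribosome and then links it to another.

But that requires the linking protein, and hpf is the gene that encodes it. This strain makes none, so waiting can't produce those dimers. Ordinary dialysis will do. I'll remove the sucrose overnight in cold, magnesium-containing ribosome buffer, adjust the concentration in the morning and freeze the grids.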